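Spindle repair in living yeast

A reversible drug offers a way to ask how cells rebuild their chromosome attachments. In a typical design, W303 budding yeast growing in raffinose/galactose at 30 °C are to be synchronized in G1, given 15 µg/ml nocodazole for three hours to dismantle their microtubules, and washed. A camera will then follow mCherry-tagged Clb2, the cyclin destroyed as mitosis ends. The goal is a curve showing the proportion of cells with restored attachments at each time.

Under these conditions, more than half the W303 cells that destroy all their Clb2 begin while the checkpoint protein Mad2 is still in foci, the usual mark of unattached chromosomes. A cyclin curve therefore reports activity of the destruction enzyme APC/C and cannot establish reattachment.

Film Mad2-GFP in the same cells from G1 onward, alongside an untreated culture. Locate the start of sustained decline in each smoothed, background-subtracted Clb2 trace, tallying arrested cells and partial degraders separately. Deconvolve and maximum-project the Mad2 stacks, then apply a Laplacian-of-Gaussian spot filter. A cell is positive if its brightest filtered value at onset exceeds 1.1 times its peak during the first 20 minutes in G1.

Unrelated spots could swell this count, so recalibrate if untreated cells score positive or neighboring cutoffs and frames reverse the outcome.

Extra Mad2 reduces missegregation, as does the APC-A mutation, which weakens APC/C activation. Each postpones mitotic exit, and APC-A can leave roughly two cells in five with undivided nuclei.

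Build the recovery curve from cells whose foci clear before Clb2 falls.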